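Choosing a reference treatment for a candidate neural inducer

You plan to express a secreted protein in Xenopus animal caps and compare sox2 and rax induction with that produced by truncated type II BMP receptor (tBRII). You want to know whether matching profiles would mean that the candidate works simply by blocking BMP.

A match cannot show that, because tBRII suppresses Activin/Nodal signaling too. Experience varies from lab to lab, so blot your stage 15 candidate, tBRII and tracer-only caps for phospho-Smad2 and phospho-Smad1/5/8. If tBRII lowers both, try reducing its dose, which may or may not separate the effects. Otherwise, call it a dual-inhibition reference, or use 20 µM dorsomorphin and blot again. Dual inhibition promotes retina in caps but represses eye-field genes in at least one adherent human embryonic stem cell line, so retest elsewhere. Here, accept a treatment as BMP-selective only if phospho-Smad2 holds.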